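A mass spectrometrist would naturally assume that extra candidate peptides do no harm, since errors get filtered out later. But a spectrum has only one winner. A wrong sequence of the right mass can take it, and deleting that match doesn't bring the true peptide back.

Now think of marking broken DNA ends with dye-carrying nucleotides. Include plenty of plain nucleotides, and fewer ends light up, probably because the enzyme fills their tails with the quicker, colourless kind. Twice, an addition has cost us something, apparently by contending for the same opening.

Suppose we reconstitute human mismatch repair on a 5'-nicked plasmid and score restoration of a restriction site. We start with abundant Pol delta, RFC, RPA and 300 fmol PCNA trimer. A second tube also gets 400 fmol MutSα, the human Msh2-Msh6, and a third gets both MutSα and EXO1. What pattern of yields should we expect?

Notice that we add users while holding their common partner constant, which can squeeze the first user out. PCNA is our spectrum or DNA end, and MutSα the newcomer. Any product Pol delta makes by displacing the nicked strand may dwindle in tube two. If you expected a steady climb, you'd suspect a bad protein preparation.

In budding yeast, Msh2-Msh6 slightly above PCNA nearly abolishes displacement, and Exo1 or Rad27 restores yield. Suppression needs PCNA interaction but not mispair binding, and competition is just the plausible explanation. For human proteins, that dip is a suspicion. Check tube one for displacement's slower, flap-bearing fragment, then titrate MutSα from about 0.4 to 1.3 per trimer. Extra PCNA should reverse any such suppression. Whatever you find, judge EXO1 against tube two.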